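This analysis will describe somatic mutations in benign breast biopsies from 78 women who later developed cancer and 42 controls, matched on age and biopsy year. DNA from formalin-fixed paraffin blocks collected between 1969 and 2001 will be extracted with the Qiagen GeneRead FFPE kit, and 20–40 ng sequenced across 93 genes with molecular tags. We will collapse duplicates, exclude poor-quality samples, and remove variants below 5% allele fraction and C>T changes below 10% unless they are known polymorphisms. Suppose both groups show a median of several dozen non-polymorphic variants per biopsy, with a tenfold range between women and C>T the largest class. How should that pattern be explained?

Let's start with what this kind of variant calling was built for: tumours with large clones, in reasonably recent blocks that yield plenty of amplifiable DNA. It relies on true mutations standing above the damage, and on enough template molecules that one damaged copy is a tiny fraction. We have largely polyclonal benign tissue in decades-old blocks, some possibly fixed in unbuffered formalin.

Now we check the scale. A 93-gene panel covers very roughly half a megabase, so several dozen variants means something like 50 to 100 per megabase. Breast cancers typically carry one to a few. We would be claiming that ordinary benign biopsies, controls included, contain hypermutated clones making up at least a tenth of their cells. Rare inherited variants could add a few calls, but hardly this number or spread.

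Could damage survive our safeguards? Although 20–40 ng nominally holds several thousand genome copies or more, perhaps only tens are usable at a given site. With 20 templates, two damaged ones reach 10%. The kit's uracil glycosylase removes deaminated cytosine, but deaminated methylcytosine is thymine and escapes, as do other lesions. Ordinary molecular tags correct later amplification and sequencing errors while faithfully preserving damage in the starting strand. Differences in block quality can then readily give a tenfold range, and matching on biopsy year helps make the groups alike. C>T dominance also occurs with ageing, so the excessive count is our stronger clue.

We should explain the pattern as mostly fixation and storage artefact, amplified by low template numbers, with a few real mutations possibly hidden within it. It doesn't establish a high mutation burden, or that true burdens are equal between groups. We should plot counts against block age and unique molecular depth, examine CpG context, and require variants to recur in independent libraries or on both strands by duplex sequencing, ideally with matched normal DNA.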